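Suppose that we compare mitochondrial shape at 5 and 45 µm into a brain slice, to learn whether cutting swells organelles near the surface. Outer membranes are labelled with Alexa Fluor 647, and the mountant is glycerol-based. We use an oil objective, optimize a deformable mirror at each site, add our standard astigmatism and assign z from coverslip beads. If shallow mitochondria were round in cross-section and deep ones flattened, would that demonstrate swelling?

The two groups differ in how much specimen their light crosses, yet they share one calibration. Whenever position is inferred from image shape, anything along the path that weakens the change in shape also shrinks the inferred distances.

Here the weakening comes from spherical aberration, which accumulates with depth even at a refractive index near 1.48. The mirror removes the lower orders, but the remainder makes spots less elliptical. Deep molecules are therefore placed too near the focal plane, and a round mitochondrion looks flat. The result would not demonstrate swelling, since the optics alone can produce that contrast.

A fair comparison needs more astigmatism at the deeper site. Record the difference between spot widths, wx − wy, against z near the coverslip. Simulate the point spread function at 5 and 45 µm, subtracting only the modes that the mirror corrects, and find the amplitude that reproduces the reference curve at each depth. Apply it after correction, and compare shapes only once known stage steps, scaled for focal shift, give matching z shifts at both sites.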